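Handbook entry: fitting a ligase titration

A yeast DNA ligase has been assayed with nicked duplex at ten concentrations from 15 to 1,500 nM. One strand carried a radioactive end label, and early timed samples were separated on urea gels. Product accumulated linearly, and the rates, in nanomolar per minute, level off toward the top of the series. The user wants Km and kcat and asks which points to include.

Product here was counted directly as gel bands. Restricting the substrate range matters when a molecular beacon reports ligation, because its fluorescence can lag at a few hundred nanomolar. This assay has no beacon, so proceed normally.

1. Keep all ten concentrations, because the plateau is what fixes Vmax.
2. Fit v = Vmax[S]/(Km + [S]), since the rates saturate without turning down.
3. Inspect the residuals, as with any fit, to catch systematic departures.
4. Divide Vmax by enzyme concentration to obtain kcat, and give confidence intervals so readers can judge precision.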